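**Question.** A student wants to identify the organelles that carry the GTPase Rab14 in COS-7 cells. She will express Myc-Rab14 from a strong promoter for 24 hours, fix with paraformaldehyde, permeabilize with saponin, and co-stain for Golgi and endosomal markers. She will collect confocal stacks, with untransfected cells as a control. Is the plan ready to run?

**Model answer.** The plan immobilizes the entire supply of an abundant protein, although only the membrane-attached share is of interest. Whenever unattached molecules are preserved too, they raise the background until real sites of binding may cease to stand out. Crosslinking makes that background permanent.

Rabs cycle through the cytosol, so surplus Rab14 could cause her to leave a true location off her list. Untransfected cells won't warn her, because the haze is specific staining.

This can happen to overexpressed Rab12 in HeLa cells, where cytosolic protein masks the Golgi pool with a tag at either terminus. Findings are mixed across laboratories, and for Rab14 it is only a suspicion, so the plan needs a paired set extracted before fixation.

She should rinse live cells twice in chilled 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, then add 40 µg/mL digitonin in this buffer for 5 minutes on ice. A rinse, 5 minutes in 5× buffer and a final 1× rinse precede the fixative. Soluble GFP on a control coverslip should leave the cytoplasm while the markers keep their shapes. She should raise the digitonin if GFP stays, lower it if organelles deform, and then look for compartments that appear only after extraction.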